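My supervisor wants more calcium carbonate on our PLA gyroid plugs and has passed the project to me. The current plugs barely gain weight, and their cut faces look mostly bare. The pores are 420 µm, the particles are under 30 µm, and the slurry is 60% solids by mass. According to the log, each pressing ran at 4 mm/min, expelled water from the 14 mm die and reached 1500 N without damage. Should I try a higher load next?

More force risks crushing the plugs, and I already have about 10 MPa. The entry that deserves attention is 4 mm/min. Concentrated slurry infiltrates poorly at that pace, even through openings over ten times the particle size. The expelled water looked like progress, but it may mean that the slurry was turning into a stiff cake outside the plug.

I will change only the speed, running at 120 mm/min under displacement control all the way to 1500 N. I must disable any automatic slowdown near the target, since that would give water more time to escape. A sacrificial plug will tell me how much earlier to set the stop so that the peak stays below yield. Heating in the packed powder, washing and drying will stay the same.

I cannot predict the improvement, because support for this effect is preliminary and its mechanism is unconfirmed. To check it, I will prepare plugs at 4, 120 and 200 mm/min, divide each dry mass gain by the final mass, and image the cores. If the two faster settings agree and coat the interior, I will keep 120 mm/min.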